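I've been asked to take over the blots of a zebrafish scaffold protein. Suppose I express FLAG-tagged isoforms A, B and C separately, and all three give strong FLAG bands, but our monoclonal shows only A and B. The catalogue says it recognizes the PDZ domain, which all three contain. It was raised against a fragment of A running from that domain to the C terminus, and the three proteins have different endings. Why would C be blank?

I should align the entire immunogen with each isoform, after grouping any annotated forms that are the same protein. An antibody can bind anywhere in its immunogen, and this one includes tail sequence that the catalogue name leaves out.

The FLAG band would tell me that C is expressed but unrecognized, which I'd confirm with a common-domain antibody. A fly Mmp1 monoclonal behaves this way, and its recognition depends on the tail. That makes the tail my leading explanation in zebrafish, though I haven't shown it.

Seeing B fits, since B may share part of A's tail. I'll look for immunogen sequence present in A and B but absent from C. That would be only a candidate epitope, and the real site could straddle the splice boundary. I can use it as a provisional guide to other isoforms, but any partial match that matters needs its own tagged lane.

Given that pattern, I'll report the clone as detecting A and B and missing C, and measure total protein with an antibody raised wholly against shared sequence.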